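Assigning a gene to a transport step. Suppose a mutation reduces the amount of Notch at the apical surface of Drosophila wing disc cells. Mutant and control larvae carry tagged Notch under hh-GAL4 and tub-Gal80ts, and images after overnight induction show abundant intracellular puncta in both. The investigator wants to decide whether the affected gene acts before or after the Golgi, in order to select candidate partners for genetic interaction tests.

Locating a block requires a known starting point, which prolonged expression erases. Just two hours at 29 °C can yield detectable Notch in scattered single cells, still within perinuclear endoplasmic reticulum puncta. Find these cells in full-height, high-magnification stacks and confirm the location with Calnexin. Then chase sibling larvae at 18 °C, expecting control protein in the Golgi (Golgin84) after about one hour and at the apical surface after two. The compartment where protein stalls in the mutant suggests the affected step. These timings are qualitative, so verify them in controls and interpret only gross differences.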